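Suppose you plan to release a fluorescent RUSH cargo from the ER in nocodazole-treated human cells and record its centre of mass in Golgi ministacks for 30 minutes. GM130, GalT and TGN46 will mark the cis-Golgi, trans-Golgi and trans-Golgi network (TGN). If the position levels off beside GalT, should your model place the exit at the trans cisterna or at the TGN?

Start from what the image measures. Scale position along the stack as

x = (cargo − GM130)/(TGN46 − GM130).

If compartment i lies at xᵢ and holds a fraction fᵢ of the signal, the centre of mass is Σfᵢxᵢ. Let GalT lie at g. Cargo entirely at GalT gives g. Cargo split between the TGN, with fraction g, and the cis face gives g × 1 + (1 − g) × 0, which is also g.

The reading therefore cannot choose your model. Whether such averaging causes real plateaus is unsettled, but ministack cargo can appear stalled and reach the TGN later, so extend the chase to 60 minutes at 37 °C.

Results differ between labs. Check yours by fixing at 25, 40, 60 and 90 minutes with cycloheximide, recording position and remaining ER and Golgi intensity. Because your model concerns the route, also count cargo per compartment by immuno-EM at 25 and 40 minutes.

If cargo stays at GalT after the ER and cis pools empty, test trans-cisternal exit by matched immuno-EM. If it passes GalT while Golgi signal is substantial, do not model a bypass from the plateau.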